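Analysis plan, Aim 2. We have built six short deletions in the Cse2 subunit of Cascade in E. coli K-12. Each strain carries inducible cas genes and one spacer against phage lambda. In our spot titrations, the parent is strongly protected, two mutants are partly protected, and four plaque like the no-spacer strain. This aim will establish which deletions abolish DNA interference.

We will classify mutants by plasmid transformation, because plaques can hide weak interference despite the parent's large effect. At least three independent batches per strain, including parent and no-spacer controls, will be induced, made competent and electroporated separately with empty, target and seed-mismatch escape plasmids. We will calculate I = log10(empty efficiency / target efficiency) and subtract the no-spacer value. Any reproducible reduction that spares the escape plasmid will count as activity. We will report activity as undetectable only if the confidence interval includes zero and excludes 0.5, a provisional margin.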